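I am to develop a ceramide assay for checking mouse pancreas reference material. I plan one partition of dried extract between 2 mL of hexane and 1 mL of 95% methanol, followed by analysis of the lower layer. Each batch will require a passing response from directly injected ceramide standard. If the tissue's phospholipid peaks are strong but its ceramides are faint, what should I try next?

Poor instrument tuning would be the usual suspect, but the passing standard would exclude it. However, I am sampling just one of two compartments, and anything that moves into the other will seem scarce. Adrenal tumour organoids do this by growing outside their gel dome, where a dome-only harvest misses them.

My overlooked territory is the hexane. Ceramides enter it while phospholipids stay below, so I could wrongly reject good material.

I would cut the water to 2%. At 5%, ceramides lose over half the signal obtained with anhydrous methanol, with no apparent chain-length trend; at 2%, they lose about a quarter. Most triglycerides and cholesteryl esters still leave, and hexosylceramides and phospholipids remain. If that is insufficient, I will try back-extracting the hexane with fresh methanol phase and recheck triglyceride carryover.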